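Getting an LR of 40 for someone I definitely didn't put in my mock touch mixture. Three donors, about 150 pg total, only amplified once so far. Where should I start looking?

My best bet is chance allele sharing. At 150 pg across three donors, the weakest may supply only a few cells' worth, so many genotypes fit. Up to about 1 in 40 unrelated non-contributors can reach that LR with a sound model, so it's especially unsurprising if you compared several people.

Start with the per-locus LRs beside the trace and your donors' genotypes.

- Small gains from alleles shared with your donors indicate chance, particularly if this person is related to one. Condition on your two strongest donors, and the LR will usually fall.
- If one or two loci drive it, look for stutter, pull-up or drop-in matching a rare allele. Remove only demonstrable artefacts, check that your threshold and stutter handling match the validation, and rerun.
- Several alleles that fit this person but none of your donors suggest contamination. Check the blanks and donor extracts, and remake the mixture if confirmed.
- If repeat software runs differ by more than about tenfold, check convergence and increase the iterations.

Then run 1,000 or more simulated non-contributors. If well over 2.5% reach 40, revisit your low-template calibration.

If it's still unclear, amplify the extract again with a negative control. Foreign alleles that repeat point to contamination, whereas drop-in rarely repeats. Otherwise, keep the result, since it shows how much weight small LRs deserve at this input.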